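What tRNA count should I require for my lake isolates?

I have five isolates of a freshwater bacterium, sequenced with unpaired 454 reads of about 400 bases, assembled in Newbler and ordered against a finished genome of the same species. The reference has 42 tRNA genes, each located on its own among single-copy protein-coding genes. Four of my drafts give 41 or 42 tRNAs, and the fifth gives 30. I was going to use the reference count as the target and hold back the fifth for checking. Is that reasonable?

Yes, use the reference count and hold back the fifth draft.

With reads like yours, the reference count becomes a bad target when many tRNAs lie in repetitive tandem arrays or rRNA operons. Those loci break contigs and can disappear whole from the ordered sequence, which is why a sound E. coli K-12 draft may show only about half its tRNAs. However, your 42 genes each sit alone in single-copy sequence. A 400-base read can cover such a gene along with unique flanking sequence, so there are no repeated loci to subtract and the genes should assemble normally.

I would proceed as follows.

1. Run the same predictor and settings on the reference and all five drafts. Use its reference count as the target, in case it differs slightly from the annotation.

2. Count the same kind of sequence in every case, and record whether that means all contigs or only the ordered sequence.

3. Accept drafts at or very near the target, provided that your other quality checks pass. An occasional gene can fall at a contig end, so 41 is unsurprising, although it is easy to check which one is missing.

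4. Align the fifth draft to the reference and locate each missing gene. Note whether its neighbours are missing as well.

5. Search that isolate's unplaced contigs and map its raw reads to those locations. Genes on unplaced contigs point to an ordering problem, while well-covered genes absent from all contigs point to an assembly problem.

6. Check its coverage, contig number, total length and identity to the reference. Thin coverage with many contigs would justify more sequencing. Good coverage with reads joining the two sides of a missing region would suggest a real difference from the reference.

Losing a dozen isolated genes from unique sequence is not expected of this pipeline, so find the explanation before using that genome.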